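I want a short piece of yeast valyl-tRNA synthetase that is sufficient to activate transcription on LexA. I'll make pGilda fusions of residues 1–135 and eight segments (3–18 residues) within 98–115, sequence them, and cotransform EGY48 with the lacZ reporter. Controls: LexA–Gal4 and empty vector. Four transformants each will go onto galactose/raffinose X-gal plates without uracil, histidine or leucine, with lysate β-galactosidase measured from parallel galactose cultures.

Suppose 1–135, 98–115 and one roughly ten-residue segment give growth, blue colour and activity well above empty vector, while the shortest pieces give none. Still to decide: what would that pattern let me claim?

LexA binds operators upstream of the reporters but does not appreciably activate them alone. Galactose induces the pGilda fusion, and an attached segment that recruits the transcription machinery turns on both chromosomal LEU2 and plasmid lacZ. Growth without leucine, blue colour and lysate activity above empty vector therefore show that enough fusion was made, reached the operators and activated transcription.

The shortest fusions could be negative because they accumulate poorly. That would matter if I wanted to claim that they cannot activate, or to define an exact minimum length. My aim is sufficiency, however, and that rests on the positive constructs. Even if every negative fusion were completely degraded, the ten-residue segment would still have activated both reporters, so this claim does not need protein measurements.

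I can conclude that the N-terminal 135 residues of valyl-tRNA synthetase activate transcription when fused to LexA in yeast, that residues 98–115 are sufficient, and that a segment of roughly ten residues within them is also sufficient. I'll give its sequence and its β-galactosidase activity across the four transformants alongside empty vector and LexA–Gal4, and list the shorter pieces as giving no detectable activity in this assay. The ten-residue segment is the short activating piece I set out to find.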